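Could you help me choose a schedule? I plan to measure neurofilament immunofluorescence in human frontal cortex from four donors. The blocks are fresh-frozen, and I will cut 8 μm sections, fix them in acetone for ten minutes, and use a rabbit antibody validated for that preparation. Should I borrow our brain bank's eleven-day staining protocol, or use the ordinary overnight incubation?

The choice depends on what stands between the antibody and its target, since anything screened off will be underreported. Hepatitis E virus, for instance, can make positive sera look negative when a wrapping of membrane keeps antibodies off its shell.

In brain, the comparable trouble arises in 50–100 μm sections fixed for years. Antibody probably moves slowly or runs short in the cross-linked tissue, and even labeling can require two or three 72-hour rounds of fresh primary.

Your sections, though, are thinner than most neuronal cell bodies, and acetone permeabilizes membranes without cross-linking proteins. There is no deep, hardened interior to reach. Block as usual, incubate once overnight at 4 °C at the validated dilution, then wash and add your secondary.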